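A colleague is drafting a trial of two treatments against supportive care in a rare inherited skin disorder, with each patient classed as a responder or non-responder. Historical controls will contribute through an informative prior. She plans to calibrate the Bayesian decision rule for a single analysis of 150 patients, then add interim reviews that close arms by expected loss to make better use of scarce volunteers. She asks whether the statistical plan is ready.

Recalibrate with arm closure switched on before submitting. There is a simulated three-arm Bayesian design in which such closures increase familywise false positives without any change to the total or final rule. Historical borrowing may behave differently, so her design needs its own test.

She should generate at least 5,000 null trials using her actual prior and review schedule, counting any that favour either treatment. If error misses her target, she should extend the first stage one batch at a time within the 150. Approve the plan once both error and power pass.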